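How much function disappears when a system is simplified? A seemingly unstructured protein fragment may grip its partner through one strong and one weak motif. Purifying it in denaturant can largely disable the weak grip, possibly by destroying local structure, while the strong grip keeps the preparation looking sound.

Similarly, beads coated with the malaria parasite's surface protein need far more antibody to trigger engulfment by white cells than live parasites do. The densely packed natural coat may help, although handling differs too. Both simplified preparations work, yet understate what the original can do.

**Worked case**

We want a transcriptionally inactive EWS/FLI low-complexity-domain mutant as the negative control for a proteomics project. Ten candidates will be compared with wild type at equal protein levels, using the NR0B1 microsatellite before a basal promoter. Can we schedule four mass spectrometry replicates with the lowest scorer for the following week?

The schedule rests on a target removed from its context, so any help from that context is lost. The lone repeat corresponds to the beads, and wild type's good signal reassures us much as the strong motif does. Our supposedly dead control could retain activity, and we might dismiss genuine cofactors because it binds them too.

An EWS mutant can be nearly silent on the isolated repeat, match wild type on the native promoter, and partially activate endogenous targets. Neighbouring factors may compensate, and how often this happens is unknown.

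Postpone the booking. Screen all ten on both the repeat and about 1.6 kb of native NR0B1 promoter, including empty vector and an EWS-domain deletion. Shortlist those within the deletion's range on both. Schedule proteomics once depletion and rescue in Ewing cells confirm that the chosen mutant fails across many targets.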